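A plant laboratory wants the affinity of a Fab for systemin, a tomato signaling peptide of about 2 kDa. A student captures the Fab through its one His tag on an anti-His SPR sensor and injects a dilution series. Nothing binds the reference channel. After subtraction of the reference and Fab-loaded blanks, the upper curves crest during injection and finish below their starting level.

1. Why would global 1:1 fitting mislead here?

It assumes blanks account for all Fab loss. Systemin binding apparently releases extra Fab, each molecule weighing about 25 times more than systemin, and blanks lack that trigger.

2. What should replace it?

Fit association before the downturn to R = Req × (1 − exp(−kobs × t)); the slope of kobs against concentration is ka. Separately fit dissociation to R = A × exp(−kd × t) + offset, permitting negative offsets. Then KD = kd/ka.

3. How trustworthy is the answer?

The workaround lacks independent validation, so shift the fitting windows. If estimates move, attach the Fab more stably.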